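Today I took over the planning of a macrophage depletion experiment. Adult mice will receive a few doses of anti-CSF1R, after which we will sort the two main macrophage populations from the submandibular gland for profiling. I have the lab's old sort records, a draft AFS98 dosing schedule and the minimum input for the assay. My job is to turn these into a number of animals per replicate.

My first instinct is to scale everything by one depletion figure, since both populations need CSF1R to develop. However, a few doses test what established cells need right now, and an overall figure would mostly reflect the abundant CD11c+CD206− cells.

Those should fall sharply. My real uncertainty is the rarer CD206+ population, on which labs disagree. It can be relatively spared at intravenous totals of 0.75–1.4 mg, yet drop markedly at 3 mg intraperitoneally. Sex, timing and gating vary along with dose and route, and none has been tested as the explanation, so I have to check our schedule myself.

First, I will pull separate baseline yields from untreated, age-matched sorts. Newborn records would mislead me because CD206+ cells dominate at that age, and imaging could promise more than digestion releases.

Second, I will give both populations a placeholder retention of 0.05–0.2.

Third, I will multiply each baseline by its retention to get the treated yield. Mice per replicate equals required cells × safety factor ÷ treated yield, rounded up, and the larger answer governs. If the rare population starts at a tenth of the common one, equal losses mean it needs about ten times as many mice. If it is largely spared, the common population could run short first.

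Fourth, and most importantly, I will run a few treated and isotype mice on our exact schedule. Dividing treated by isotype cell numbers per gland gives the retentions for my final calculation. Percentages will not do, because a spared population gains share without gaining cells.

Fifth, I will stain sections for F4/80 and CD206 to see whether missing cells are gone or merely left in the tissue.

Only then will I commit to animal numbers. Even if CD206+ cells persist, I must remember that their transcription may have changed.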